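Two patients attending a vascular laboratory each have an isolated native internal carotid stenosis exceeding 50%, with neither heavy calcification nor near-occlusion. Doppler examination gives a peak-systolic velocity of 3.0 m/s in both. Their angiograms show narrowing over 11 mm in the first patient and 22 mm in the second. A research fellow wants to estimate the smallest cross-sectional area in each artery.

Velocity equals flow divided by area, so equal speeds suggest equal openings. Viscous resistance would make longer lesions slower, yet in patients, from about 7 mm, they run faster at a given area. The working relation is therefore empirical: peak velocity = 0.31 × L/A + 2.02, where L is total lesion length in millimetres in the longest diastolic view.

Rearranging gives A = 0.31 × L/(velocity − 2.02), or roughly 3.5 and 7 mm² here. Speed alone would overstate the longer lesion's tightness. Support elsewhere is mixed, so test these estimates against reference imaging.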